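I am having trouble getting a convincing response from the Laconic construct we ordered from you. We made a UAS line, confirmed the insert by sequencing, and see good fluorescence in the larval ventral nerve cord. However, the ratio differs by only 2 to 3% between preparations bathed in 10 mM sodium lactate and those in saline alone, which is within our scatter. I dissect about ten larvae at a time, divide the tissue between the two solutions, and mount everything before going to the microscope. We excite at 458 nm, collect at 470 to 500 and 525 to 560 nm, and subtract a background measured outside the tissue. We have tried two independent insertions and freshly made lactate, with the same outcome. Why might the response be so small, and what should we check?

My best bet is that lactate is already high in both groups by the time you image. Live tissue waiting under a coverslip becomes hypoxic and makes its own lactate, pushing Laconic towards saturation. Two bright, sequence-confirmed insertions make a faulty construct unlikely.

The quickest test is to follow one fresh nerve cord before and after treatment, which also removes the scatter between preparations. Stick it to a poly-L-lysine dish under plenty of buffered saline, without a coverslip, and start within five minutes. Record a baseline, add lactate to 10 mM, follow for ten minutes, then wash. The mTFP/Venus ratio should rise and recover. Expect a modest change, perhaps 5 to 20%.

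I would work through the causes in this order:

1. The baseline is high. If fresh tissue responds but mounted tissue does not, dissect and image singly. If it is high even when fresh, try lowering lactate with sugar-free saline or 6 to 10 mM oxamate, then washing and adding lactate.
2. Too little lactate reaches the cells. The glial barrier limits access, and a thin film of mounting solution holds little lactate. Use a large bath, try 40 mM lactate, nick the sheath or test surface glia. A response to 5 mM sodium azide, which raises lactate internally, with none to bath lactate points to access.
3. The optics are compressing the change. Your bands are sensible, but 458 nm also excites Venus directly, and background outside the tissue misses autofluorescence. Measure sensor-free cords at identical settings, check for saturated pixels, and use 440 nm or spectral unmixing if available.

If your mounting involves fixative or glycerol medium, omit it for these live tests. To return to batches afterwards, try fixing straight from the bath in ice-cold 4% paraformaldehyde for 30 to 45 minutes. Laconic differences can survive this in adult brains, but check with 40 mM lactate against saline that they do in larval cords.

Should nothing move the ratio, even from oxamate to azide, express the construct in cultured cells and repeat the lactate addition, or image an established Laconic line alongside yours. That will separate a problem with your line from one with the microscope.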